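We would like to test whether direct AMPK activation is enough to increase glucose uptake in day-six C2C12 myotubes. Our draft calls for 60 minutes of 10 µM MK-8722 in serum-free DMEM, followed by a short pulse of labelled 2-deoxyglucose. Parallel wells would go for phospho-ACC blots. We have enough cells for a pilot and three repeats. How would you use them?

Spend the pilot on finding a lower dose, with 1 µM as your first candidate. An hour at 10 µM impairs mitochondrial ATP production in serum-free C2C12 cells, even though the monolayer stays intact, and 1 µM does not. Energy shortage itself promotes glucose uptake, so your draft could deliver the expected answer for the wrong reason.

Run vehicle, 0.1, 0.3, 1, 2.5 and 10 µM for 60 minutes in your assay medium, with identical DMSO throughout. Add a phenformin well to show what energy stress looks like. Probe for AMPK phospho-Thr172 as well as phospho-ACC.

Ideally, the ACC band reaches full strength while Thr172 is still at baseline, and you take the first dose where it does. If the bands strengthen together, test oxygen consumption or AMP/ATP at the concentration you need. Stress calls for less drug or a different compound. A normal reading lets you proceed provisionally, as AMPK may cushion a small ATP loss.

Do all three uptake repeats at the lowest dose with strong phospho-ACC and no evidence of stress.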